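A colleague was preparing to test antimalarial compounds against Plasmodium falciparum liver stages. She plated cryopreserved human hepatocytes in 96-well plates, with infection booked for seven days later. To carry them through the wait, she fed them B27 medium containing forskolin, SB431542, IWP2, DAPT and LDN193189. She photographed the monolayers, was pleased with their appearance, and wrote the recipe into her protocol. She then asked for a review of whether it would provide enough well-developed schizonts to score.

The usual approach is to pick whatever keeps hepatocytes best differentiated, but differentiation does not predict parasite development. This cocktail will probably give fewer, smaller schizonts than B27 medium alone, even though three of its components are useful separately. Nobody yet knows why.

She should divide a plate among serum-free Williams' E with B27, her cocktail, and three single additions. These are 0.5 µM IWP2 for size and maturation, 10 µM SB431542 for counts and MSP1, and 5 µM DAPT for counts and size. All wells should share a donor and sporozoite batch. Treatment starts the day after plating, is renewed daily, and resumes after the three-hour inoculation.

On days five and seven, she should score counts, HSP70 area, DAPI and MSP1 separately, checking host nuclei for cell loss. The cocktail stays only if it outperforms both the base and its best component across at least three independent experiments. Evidence against it comes chiefly from one strain at day five, so this also tells her the penalty in her own cells.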